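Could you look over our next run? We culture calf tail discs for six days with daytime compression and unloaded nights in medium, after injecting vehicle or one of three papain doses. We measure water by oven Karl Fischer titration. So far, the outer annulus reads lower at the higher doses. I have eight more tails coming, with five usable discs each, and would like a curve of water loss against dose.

Randomize one disc per tail to titration on dissection day, and the other four to your injections. Your zero-dose outer annulus may swell during culture, so a falling curve could simply be approaching native hydration. Titration cannot reveal that without a fresh reference.

Plot each group's outer annulus water minus its own tail's day 0 value, with confidence intervals. Report loss only for doses below zero, and report a vehicle value above zero as swelling. Not every laboratory sees this gain, so inspect your vehicle-versus-fresh difference before labeling the curve.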